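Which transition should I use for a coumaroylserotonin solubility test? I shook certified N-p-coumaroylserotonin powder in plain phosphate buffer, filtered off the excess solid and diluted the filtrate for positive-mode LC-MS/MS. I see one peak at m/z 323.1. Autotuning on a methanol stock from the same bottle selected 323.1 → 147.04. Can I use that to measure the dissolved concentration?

Yes, you can. A standard's transition becomes risky when you apply it to an unknown named from its formula and a roughly matching spectrum. Beer from Fusarium-infected barley, for instance, can contain an isomer that yields 131.05 instead of 147.04 because one oxygen sits on the amine half. Your analyte came out of the same certified bottle as your tuning solution, so its identity is already known. Keep 323.1 → 147.04, make calibrants in the same final solvent as your samples, and multiply the measured concentration by your dilution factor.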